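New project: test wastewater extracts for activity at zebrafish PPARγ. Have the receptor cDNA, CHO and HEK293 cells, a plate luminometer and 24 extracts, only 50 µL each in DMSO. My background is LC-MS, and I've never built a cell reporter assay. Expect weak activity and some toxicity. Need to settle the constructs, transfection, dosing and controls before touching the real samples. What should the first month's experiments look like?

I'd build a GAL4 assay in HEK293 cells, which transfect easily. Fuse the zebrafish PPARγ hinge and ligand-binding domain to the GAL4 DNA-binding domain, and pair it with UAS firefly and TK Renilla reporters. This largely avoids endogenous receptor interference. Keep CHO as a fallback and full-length receptor with a PPRE reporter for confirmation.

- In week one, clone and sequence the fusion, obtain human GAL4-PPARγ as a system control, and practise transfection with GFP. Rosiglitazone activates the human receptor but is poor at the zebrafish one, so order tetrabromobisphenol A as a candidate reference.
- In week two, seed 15,000 to 20,000 cells per well in white 96-well plates. Next day, lipid-transfect 80 ng reporter, 5 ng Renilla and 2, 10 or 20 ng receptor, equalising DNA with empty vector. Dose the following morning in medium with 2 to 5% charcoal-stripped serum and read 24 hours later.
- In week three, run eight-point reference curves in triplicate, roughly 10 nM to 30 µM, on three days. Aim for at least fivefold induction and CVs below 20%. Include vehicle and GAL4-only controls, plus a parallel viability assay.
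- In week four, rehearse with a procedural blank and spare wastewater extract, each alone and spiked with a half-maximal reference dose. As with LC-MS spike recovery, this reveals suppression.

At 0.5% DMSO in 100 µL, a triplicate threefold dilution series uses about 2.3 µL of extract. Budget 10 µL per run including viability, GAL4-only wells and pipetting losses. Confirm that the cells tolerate this DMSO level and match it everywhere. HEK293 cells detach easily, so add doses as 2× solutions without aspirating.

Start the real samples once spike recovery is reproducible. Require a repeatable, dose-related response exceeding the blank by three standard deviations, with viability above 80% and no GAL4-only response. Always inspect raw counts, because falling Renilla can make toxicity look like weak activity.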